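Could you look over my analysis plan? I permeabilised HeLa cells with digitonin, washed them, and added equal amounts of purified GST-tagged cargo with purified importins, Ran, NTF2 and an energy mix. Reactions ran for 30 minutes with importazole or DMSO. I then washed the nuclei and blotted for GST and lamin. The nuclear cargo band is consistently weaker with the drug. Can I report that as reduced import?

Yes, the usual reading applies. Nuclear loss can mislead in living, transiently transfected cells, where importazole sometimes lowers the total amount of tagged protein, although labs differ on this. You supplied a fixed amount of purified cargo, so there is no expression for the drug to reduce.

Divide nuclear GST by lamin and compare drug with DMSO across at least three independent experiments. A routine lane of the whole reaction will confirm equal cargo. You need no extra expression control or correction for declining abundance.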